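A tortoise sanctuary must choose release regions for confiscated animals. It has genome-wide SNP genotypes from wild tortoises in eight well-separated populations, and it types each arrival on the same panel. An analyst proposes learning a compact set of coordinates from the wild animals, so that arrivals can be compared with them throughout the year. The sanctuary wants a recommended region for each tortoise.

A genotype counts two inherited alleles. Under random mating at population frequency q, it equals 0, 1 or 2 with probabilities (1−q)², 2q(1−q) and q². Tortoises from one region therefore differ at many markers, usually by one allele, and nothing labels those differences. An encoder must tolerate them to place an arrival correctly.

Contrastive training teaches tolerance of whatever separates two views of an animal. Masked views differ only at announced gaps and agree everywhere else, so an individual fingerprint could suffice to match them. This mechanism is unproven, but masking alone can cost around fourfold in assignment error, even at high rates. The argument leads to the following procedure.

1. Introduce unannounced differences. For every view in every batch, draw f uniformly from 0 to 0.99. With probability f, move each genotype one step: 0 to 1, 2 to 1, or 1 to either extreme equally. Rates far beyond natural variation are acceptable.
2. Because real assays also drop calls, then mask at a separate rate from the same range. One-hot encode all four states.
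3. Pass the views through two convolutional and three dense layers, producing three coordinates normalized to unit length.
4. Let a and p represent one tortoise's views and n another tortoise. For each triple, subtract (a+p+2n)/4, then divide all three vectors by the greatest resulting length.
5. Reward closeness of a to p relative to n by minimizing log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives.
6. Embed unaltered genotypes, display the sphere in an equal-area projection, and assign arrivals by their three nearest references.

The supporting evidence covers few settings. Before releasing animals, test withheld wild tortoises over several seeds, combining flipping and masking maxima of 0, 0.5 and 0.99. Regard gaps of about one percentage point as undecided. Finally, remove a shared 20% of markers within test groups and verify that missingness does not determine their placement.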